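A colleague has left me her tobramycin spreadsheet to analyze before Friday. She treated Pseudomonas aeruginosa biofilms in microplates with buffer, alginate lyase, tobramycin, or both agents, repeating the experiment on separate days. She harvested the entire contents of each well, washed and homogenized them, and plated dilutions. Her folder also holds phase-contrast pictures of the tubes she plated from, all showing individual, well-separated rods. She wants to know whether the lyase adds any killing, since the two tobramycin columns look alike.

My one hesitation with a matrix enzyme is whether it changed how many living cells stand behind each colony. That happens when clumps persist in the antibiotic-only homogenate but fall apart in the enzyme-treated one, as they can with staphylococci. Similar counts could then conceal a real difference in survival.

Her pictures settle this. They show the very suspensions that went onto the agar, and every arm consists of separate rods, so there is no difference in clumping to distort the comparison. She also harvested whole wells, which means detached cells were kept.

I can do the ordinary analysis. I will convert the counts to log10, average replicate wells within each day, and subtract tobramycin alone from the combination day by day. Then I will calculate the mean difference and its paired 95% confidence interval. If that interval spans zero, I will tell her that the lyase gave no detectable extra killing under these conditions and show how large an effect remains plausible. I see no reason to request more bench work.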